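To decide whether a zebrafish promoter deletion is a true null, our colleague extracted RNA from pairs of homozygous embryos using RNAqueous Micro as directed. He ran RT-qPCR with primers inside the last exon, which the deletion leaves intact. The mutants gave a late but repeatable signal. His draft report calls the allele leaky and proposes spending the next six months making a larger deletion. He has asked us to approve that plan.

Approval should wait, because the intact exon also amplifies from genomic DNA. The DNase supplied with RNAqueous is often insufficient, and digesting twice guarantees nothing. He should re-extract with RNeasy Plus Micro, whose DNA-binding column alone leaves very little at this input.

As the supporting evidence is modest, he must confirm removal by qPCR on 2 ng of untranscribed RNA, with no-template controls. He should assay that exon and a multicopy repeat, which detects otherwise invisible carryover. If the exon amplifies, he should digest and retest. Only signal that depends on reverse transcription supports leakiness.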